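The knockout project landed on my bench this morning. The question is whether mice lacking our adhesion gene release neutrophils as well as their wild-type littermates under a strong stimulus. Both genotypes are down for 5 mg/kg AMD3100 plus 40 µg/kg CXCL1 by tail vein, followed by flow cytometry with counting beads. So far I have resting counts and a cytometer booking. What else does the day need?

Above all, it needs a timer: AMD3100 goes in first, and CXCL1 follows 20 minutes later. That spacing appears tolerated, whereas simultaneous dosing can be quickly fatal, and the littermates would be at risk too. I won't premix or inject back to back.

Reports are sparse, labs disagree, and the risk in unirradiated mice like ours is unquantified. I'll check with a small, continuously observed pilot with preset humane endpoints.

The effects roughly add, so wild-type counts should climb around 10- to 14-fold, no more than about double a single agent's response.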